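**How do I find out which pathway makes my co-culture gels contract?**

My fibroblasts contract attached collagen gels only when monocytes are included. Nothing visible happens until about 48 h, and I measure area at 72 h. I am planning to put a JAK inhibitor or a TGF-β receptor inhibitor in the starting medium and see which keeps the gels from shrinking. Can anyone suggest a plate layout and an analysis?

**Best answer**

An area measured at 72 h is the outcome of days of signaling, and an inhibitor's effect depends on when it enters that process. Tofacitinib can miss almost entirely at the start yet block most contraction when first added at 24 h. SB-505124 tends to work at the start and lose its effect if delayed. Your layout could thus detect TGF-β and overlook JAK.

Use these groups, in triplicate for every donor:

| Group | 0 h | 24 h |
|---|---|---|
| Reference | Vehicle | Vehicle |
| Early JAK | Tofacitinib | Vehicle |
| Delayed JAK (primary test) | Vehicle | Tofacitinib |
| Inhibition control | 5 µM SB-505124 | Vehicle |
| Fibroblasts alone | Vehicle | Vehicle |
| Optional double dose | Tofacitinib | Tofacitinib |

Make each gel without inhibitor, using around 200,000 fibroblasts and a million monocytes in 250 µL. Set them in 48-well plates for an hour at 37°C, then overlay 750 µL medium without detaching them. Count time from there. Each well totals 1 mL, so 10 µL of 100 µM tofacitinib yields roughly 1 µM. Spike it straight in to retain whatever the cells have secreted.

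Image every day. Reference gels must still be uncontracted at the second addition, and fibroblasts alone should stay that way throughout. Your endpoint is 100 × (1 − area at 72 h / uncontracted area). Average the triplicates and compare each group with the reference, paired by donor.

If tofacitinib seems inactive, check that it lowered phospho-STAT3 in sister gels. The double dose helps tell waning activity from consequences of early exposure, but keep the delayed group regardless, because the cause of early failure is unknown. Don't substitute a pathway reporter either, as Smad reporter activity can fall even where early TGF-β blockade works.

Support for these exact times is narrow. If your gels have a different lag, spread the additions across it.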